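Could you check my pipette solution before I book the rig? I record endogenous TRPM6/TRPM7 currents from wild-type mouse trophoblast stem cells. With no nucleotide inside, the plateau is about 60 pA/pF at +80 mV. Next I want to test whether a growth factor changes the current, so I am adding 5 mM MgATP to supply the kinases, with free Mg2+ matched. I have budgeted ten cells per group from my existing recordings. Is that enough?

Expect about 19 pA/pF with that solution, so revisit both the recipe and the budget. Although overexpressed TRPM6/TRPM7 is reported to ignore MgATP, native TRPM6 only raises the IC50 from about 1.5 to 3.2 mM. Matching free Mg2+ is right, but MgATP inhibits separately.

1. Predict the plateau as I = I0 / (1 + ([MgATP]/3.2)^1.8), where I0 is your nucleotide-free amplitude and MgATP is in mM. About 30% remains at 5 mM, 70% at 2 mM and 90% at 1 mM.

2. Start at 1–2 mM, which should leave roughly 42–53 pA/pF. Confirm with a positive control that the growth factor still signals, because the curve cannot tell you what the kinases need.

3. Interleave nucleotide-free and candidate solutions in a pilot, reading the current at +80 mV once it has fully developed, at around 400 seconds. If the ratio misses the prediction, titrate MgATP and fit your own curve.

4. Recalculate cell numbers from the mean and variance in the final solution. Leak and noise take a larger share of a smaller current, so ten cells may be too few.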